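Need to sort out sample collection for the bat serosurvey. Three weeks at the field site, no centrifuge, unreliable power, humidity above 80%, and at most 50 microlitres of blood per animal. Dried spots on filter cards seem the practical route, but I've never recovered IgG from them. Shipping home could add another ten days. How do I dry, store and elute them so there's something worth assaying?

Dried spots should work well. IgG tolerates weeks at ambient temperature once properly dry, so put most of your effort into beating the humidity.

- Collect onto Whatman 903 or similar untreated paper, avoiding FTA cards, which denature proteins. Make measured 10 µl spots with a pipette or capillary, so you can elute whole spots of known volume and keep spares.
- Dry the cards on a rack, apart and out of the sun, overnight in an airtight box with plenty of silica gel. Open air won't finish the job at your humidity, and heating can fix protein to the paper.
- Pack each dry card in a glassine envelope, then in foil zip bags with several desiccant sachets and a humidity indicator. Check daily at first and replace the desiccant if it reaches 30%. Bag each day's cards separately, and bring twice the silica you expect to need.
- Store and ship in a shaded, insulated box, with fresh desiccant for the journey. At home, freeze at −20°C or below, and let bags warm before opening.
- Elute one chopped spot in 250 µl PBS with 0.05% Tween 20, shaking overnight at 4°C, then spin and keep the supernatant. A spot holds about 5 µl of serum, so this is roughly 1:50. Dilute further in assay blocker and freeze spare aliquots.

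Before leaving, make spots and matched serum from any suitable blood with a known antibody, ideally bat. Keep the packed cards warm and in humid surroundings for five weeks, then compare them with frozen cards and serum. This tests your packaging, recovery and haemoglobin background together. Check that your secondary or protein A/G binds your species' IgG, and set cutoffs using eluates.

If a spot stays dark and its eluate pale, elute longer and check total IgG before calling it negative. Drying doesn't reliably inactivate bat viruses, so agree inactivation and permits beforehand, and include any treatment in your pilot.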